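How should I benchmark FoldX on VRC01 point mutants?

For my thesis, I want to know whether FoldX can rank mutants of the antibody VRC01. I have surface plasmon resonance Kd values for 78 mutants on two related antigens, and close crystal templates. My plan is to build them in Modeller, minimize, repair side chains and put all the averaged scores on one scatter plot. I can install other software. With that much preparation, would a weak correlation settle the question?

FoldX's agreement with measured affinity depends on what built the structures. For VRC01 variants bound to two related antigens, the correlation roughly doubles when Rosetta takes Modeller's place. A close template, minimization, side-chain repair and averaging do not remove that gap, so your careful plan could still reject a useful score.

The mechanism is unresolved. Modeller's more uniform models might cover too few conformations, or relaxation settings might be responsible. You can make your choice without knowing which:

1. Put about 20 mutants aside for a final test. Keep at least 50 in the working set, spread over the full affinity range.
2. Install Rosetta and make about ten models of every complex with each program. This is the essential change to your plan.
3. Give both sets the same templates and minimization, then run FoldX's RepairPDB on every model before scoring it.
4. Take the mean score for each complex. Convert your measurements using ΔG = RT ln Kd, with Kd in molar units and T in kelvin, and calculate the correlation for each program.
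5. Split your scatter plot by antigen. In this system, score offsets between antigens are much larger with Modeller than with Rosetta, and such offsets can give a combined correlation the wrong sign.
6. Graph correlation against the number of models averaged. For VRC01, ten deliver most of what twenty do, but go on to twenty if your curve hasn't flattened.
7. Bootstrap the comparison. Sample mutants with replacement, calculate both correlations on that sample, and subtract one from the other. Repeat a few thousand times and use the 2.5th and 97.5th percentiles as your interval. This matters because a handful of very weak binders can carry a correlation.

Expect moderate correlation at best. If the interval allows both no difference and a large one, add mutants. If it allows only a small difference, stay with whichever program costs less, and look at another score if neither does well. If it shows a clear gap, test the better program with FoldX on your untouched mutants and report that combination in your thesis.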